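An assay that needs something besides the activity under study will miss samples that have the activity but lack the extra thing.

Nucleases are often scored by whether they kill fission yeast. After a cut near a dispensable chromosome end, however, the DNA erodes to a repeat and recombines to gain a new end. Nearly every cell can survive efficient cutting.

Immune receptor chains are often scored by whether T cells carrying them multiply on meeting mismatched tumour cells. Some enable killing without measurable division, possibly because the tumour gives too little additional stimulation. Both screens demand a consequence that need not follow.

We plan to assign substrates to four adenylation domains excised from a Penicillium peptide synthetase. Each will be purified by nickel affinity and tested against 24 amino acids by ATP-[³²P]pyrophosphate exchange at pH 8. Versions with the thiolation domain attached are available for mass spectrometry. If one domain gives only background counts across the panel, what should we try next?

Exchange also makes an extra demand, since label enters ATP only when adenylation runs backwards. Forming the adenylate corresponds to cutting or killing, and reversal to yeast death or T cell division. A functional domain can stay silent, probably because its reaction is effectively irreversible. Before blaming the construct or panel, test the forward reaction.

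1. Rescreen the whole panel by hydroxylamine trapping. Use 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, pH 8, for 16 hours at 30 °C.
2. Add acidic ferric chloride, centrifuge and read at 540 nm. Subtract no-enzyme blanks and compare with a no-amino-acid control.
3. Confirm the best substrate by intact mass of the phosphopantetheinylated construct. Use about two equivalents of amino acid and ATP, because some domains attach several residues when given excess.
4. If both screens fail, revisit folding, boundaries and missing substrates.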